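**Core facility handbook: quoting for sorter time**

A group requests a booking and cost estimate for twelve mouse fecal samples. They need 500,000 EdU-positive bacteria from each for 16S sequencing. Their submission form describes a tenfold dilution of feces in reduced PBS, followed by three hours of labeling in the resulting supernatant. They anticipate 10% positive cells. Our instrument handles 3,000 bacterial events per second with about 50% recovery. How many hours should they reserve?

Hold the quote until the medium is changed and a pilot is measured. The submitted figures imply about 56 minutes per sample, but that supernatant alone gives essentially no labeled bacteria. With a true positive fraction near zero, no booking is long enough.

1. **Have the group make up a medium of half supernatant and half autoclaved, reduced BHI with hemin.** This raises labeling to roughly the pure-broth level. The diluted supernatant probably cannot sustain DNA replication by itself.
2. **Confirm the preparation.** Working anaerobically to protect sensitive cells, they should disperse feces 1:10 in PBS with 1 mg/mL L-cysteine, remove debris (700 × g, one minute), and pellet bacteria (6,000 × g, three minutes), keeping the liquid for step 1. Washed cells, resuspended in reduced PBS, go into the medium at 1:10.
3. **Request a pilot from this cohort, since cohorts vary.** Use 20 µM EdU at 37°C for three hours, followed by 40% ethanol fixation, clicking with 5 µM far-red azide, washing and SYBR Green staining.
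4. **Require clicked no-EdU and pure-broth controls.** The half-broth recommendation comes from a single laboratory's healthy mice. If only pure broth works, the group should try intermediate broth levels before troubleshooting the dye.
5. **Calculate f, the positive fraction of stained cells minus the no-EdU fraction.** Counting background would understate the time.
6. **Quote from seconds per sample = 500,000 / (f × 3,000 × 0.5).** If f were 0.05, each sample would take about 1.9 hours, and twelve would take about 22 hours plus setup.
7. **Budget for sequencing sheath fluid and the starting and incubated communities too.** These reveal contamination and handling shifts, and the incubated community provides the enrichment reference.

State on the quote that the sorted cells represent replication potential in supplemented medium. They may differ from those dividing in the mouse, and some growing taxa will be missed.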